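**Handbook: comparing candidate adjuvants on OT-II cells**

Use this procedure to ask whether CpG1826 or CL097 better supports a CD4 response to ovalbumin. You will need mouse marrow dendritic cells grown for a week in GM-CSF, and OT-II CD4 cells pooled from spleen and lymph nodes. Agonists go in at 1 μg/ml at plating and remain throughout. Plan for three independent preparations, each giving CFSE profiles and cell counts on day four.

1. **Seed 1×10^5 dendritic cells with 5×10^5 CFSE-labelled T cells and 25 μg/ml ovalbumin.** Prepare no-agonist, CpG and CL097 conditions.

2. **Give every condition four arms: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both inhibitors.** Do not skip this. In solvent, either agonist leaves virtually no proliferation, making CpG look useless despite its activity in mice. L-NMMA inhibits nitric oxide (NO) synthase and does little alone. Indomethacin inhibits cyclooxygenase and gives a modest improvement. The pair gives a much larger one.

3. **Set up uninhibited wells with 0.1 μM ovalbumin peptide instead of protein.** Peptide reveals that CL097 is the stronger suppressor.

4. **Collect cells and supernatants on day four.** Measure CFSE dilution and live counts for the response, and nitrite and prostaglandin E2 (PGE2) for the inhibitors' effects. CL097 gives more of both mediators, but these are not proven predictors of adjuvant strength.

5. **Use each arm's own antigen-only control.** Inhibitors increase proliferation there as well. Put all arms in your report.

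6. **Add a titration before simplifying the assay.** Rescue by the pair leaves open whether two pathways must be blocked or L-NMMA is underdosed. Increase an inducible NO synthase inhibitor until nitrite falls to background, while PGE2 remains high and antigen-only proliferation is unharmed. If most proliferation returns, and 40 μM L-NMMA leaves nitrite behind, switch to full NO blockade alone. Retain both drugs if only the pair rescues well. With no rescue, depend on step 7.

7. **Compare the agonists in mice, since rescued cultures may rank them wrongly.** Immunise OT-II recipients with 25 μg ovalbumin plus 20 μg agonist in incomplete Freund's adjuvant. Give no inhibitors, as neither systemic indomethacin nor aminoguanidine improves expansion.

8. **Count splenic OT-II cells on day eleven.** Lymph node division on day four does not distinguish these agonists. Adopt the one with the higher count for this regimen.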